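Two processes can take different routes to the same endpoint, and if you measure only there, you will think them alike.

Immunologists meet this when they compare T cell receptors using CD69, a marker that builds up after stimulation. At four hours, a sensitive receptor is well ahead of a weak one. Overnight, the marker nears its ceiling and the laggard can draw level.

Insect farmers meet it too. Boxes of moist larval feed warm themselves, probably through microbial activity and larval growth, and each diet keeps its own timetable. One may overheat midway and still match another at harvest. In both cases, the informative difference has expired before the last reading.

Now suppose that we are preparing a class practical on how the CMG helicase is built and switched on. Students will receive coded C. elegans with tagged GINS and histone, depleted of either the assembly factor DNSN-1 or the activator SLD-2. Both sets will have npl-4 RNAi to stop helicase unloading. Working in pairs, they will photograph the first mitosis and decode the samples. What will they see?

Again we have two histories and a single closing observation. Our depletions correspond to the two receptors or diets, and mitosis to the overnight reading or harvest. The analogy only warns that they might converge, but in this embryo they are known to. Both leave little mitotic GINS, although SLD-2-depleted embryos recruit it earlier. Inactive CMG may be less stable, though that is unproven. Your students would call both samples assembly failures.

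An empty mitotic chromosome cannot separate assembly from activation, so change the practical. Leave out npl-4 RNAi. Have students find the female pronucleus beside the polar body and film from the end of meiosis II, because pronuclear migration is already too late. Compared with untreated embryos, both samples will keep their chromosomes condensed for longer. Without DNSN-1, those chromosomes will lack GINS. Without SLD-2, GINS will persist on them.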